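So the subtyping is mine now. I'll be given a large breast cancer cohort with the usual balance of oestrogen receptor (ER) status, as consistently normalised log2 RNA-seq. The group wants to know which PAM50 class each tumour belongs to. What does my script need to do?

A quick single pass would present luck-dependent labels as settled. Even with hundreds of ER-matched reference tumours, redrawing them changes about 5% of calls, because shifted medians tip tumours lying between two centroids.

I'll centre on medians from a 60/40 ER-positive/negative draw and classify by highest Spearman correlation, provisionally. Next I'll calculate each subtype's gene means from the entire uncentred cohort and average them equally, dropping Normal-like if scarce. Subtracting that reference from the original values and reclassifying brings disagreement down to about 1–2%. I'll deliver those second calls and keep the reference for identically processed samples.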